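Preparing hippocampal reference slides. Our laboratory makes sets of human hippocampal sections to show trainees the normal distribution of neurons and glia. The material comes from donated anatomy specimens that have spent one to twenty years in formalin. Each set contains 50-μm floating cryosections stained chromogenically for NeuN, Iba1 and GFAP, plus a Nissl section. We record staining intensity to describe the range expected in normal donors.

1. Qualify the NeuN antibody on the oldest and newest specimens, because neither reputation nor clonality predicts tolerance of long fixation. This advice rests on limited cortical evidence, and findings differ between laboratories, so hippocampus needs its own check.
2. Begin with mouse monoclonal Abcam ab104224, which can tolerate twenty years of formalin. Rabbit monoclonal ab177487 suits one-year material but may leave specimens blank from five years onward.
3. Heat tubes of sections in boiling water for 20 minutes in 10 mM citrate, 0.05% Tween 20, pH 6.0, to expose epitopes. Cool on ice.
4. After quenching, permeabilizing and blocking, apply ab104224 at 1:5,000 for 18 hours at room temperature. Detect with biotinylated anti-mouse IgG, avidin-biotin complex and nickel-DAB, keeping development time constant so that slides are comparable.
5. Check any empty-looking section against its Nissl neighbor. If neurons are present, test another antibody.
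6. Label slides with fixation duration and compare only similarly stored specimens. Time tends to reduce NeuN, Iba1 and Nissl intensity but can increase GFAP, which trainees could mistake for disease.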